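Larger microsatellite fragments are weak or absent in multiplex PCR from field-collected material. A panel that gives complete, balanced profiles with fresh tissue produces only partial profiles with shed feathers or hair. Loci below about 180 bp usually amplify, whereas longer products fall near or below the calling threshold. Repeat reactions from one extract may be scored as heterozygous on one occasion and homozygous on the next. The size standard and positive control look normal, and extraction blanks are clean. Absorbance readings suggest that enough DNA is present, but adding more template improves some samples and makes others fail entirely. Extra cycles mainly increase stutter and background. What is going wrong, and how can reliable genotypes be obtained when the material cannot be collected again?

Scarce, degraded DNA is causing allelic dropout, and inhibitors probably explain failures with extra template. Absorbance overestimates amplifiable DNA.

1. Quantify by short-amplicon qPCR. Test a fivefold dilution or spike in control DNA to identify inhibition.
2. Use an inhibitor-tolerant mix with about 0.4 mg/mL BSA and your usual cycle number. Repurify only persistently inhibited extracts, because cleanup loses DNA.
3. Redesign long amplicons to below 150 bp, checking concordance on fresh tissue, or run them singly.
4. Replicate PCRs, accepting heterozygotes when each allele appears twice and homozygotes after at least three matching results, or about seven for poor extracts.
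5. Score unresolved loci as missing. If too few remain, switch to short-amplicon SNPs.

Optimise on expendable samples first, and extract any remaining material from hair roots or the feather's basal tip and superior umbilicus.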